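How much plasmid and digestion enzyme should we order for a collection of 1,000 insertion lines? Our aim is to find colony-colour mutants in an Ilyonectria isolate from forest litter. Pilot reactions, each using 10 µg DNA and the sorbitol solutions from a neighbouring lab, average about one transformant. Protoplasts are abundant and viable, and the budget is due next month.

Each reaction exposes n protoplasts, each with a small probability q of becoming a stable line. Its expected yield is y = nq. Collecting L lines thus takes about R = L/y reactions and 10R µg plasmid. At the pilot rate, that means 1,000 reactions and 10 mg.

However, q depends heavily on the sugar present during PEG treatment. In this genus, mannitol can lift it some tens of times above sorbitol or sucrose. Since R varies as 1/q, the order could shrink to a few dozen reactions' worth. Good viability cannot reveal this loss, and even the best sugar for regeneration may give a tiny q.

Measure y again before ordering. Put 200 g/L mannitol in 50 mM Tris-HCl (pH 8.0) with 50 mM CaCl₂, and make 40% PEG4000 in that buffer. Warm it and check for crystals, as it approaches saturation. The gain has not been widely confirmed, so compare all three sugars across 20%, 40% and 60% PEG, with three otherwise identical reactions apiece. Use the best condition's confirmed yield in R = L/y.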